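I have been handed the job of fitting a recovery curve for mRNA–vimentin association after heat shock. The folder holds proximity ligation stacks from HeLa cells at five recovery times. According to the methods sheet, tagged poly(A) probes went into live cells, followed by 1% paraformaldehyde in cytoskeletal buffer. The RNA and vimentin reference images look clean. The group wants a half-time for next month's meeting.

A half-time depends on telling the lowest points from background, so I need to know whether we are missing contacts. We may be, since paraformaldehyde can suppress vimentin ligation signal even in that buffer. Do the clean images reassure me? They shouldn't, because immunofluorescence can stay the same while ligation yield changes.

Presumably someone chose paraformaldehyde to protect the RNA. But these probes were bound before the cells died, so I can cater to vimentin instead. After the 15-minute rest in medium, I'll use 10 minutes of chilled methanol and 2 of chilled acetone. I expect extra puncta and comparable probe volume.

That expectation rests on slim evidence, so I'll test both preparations on unstressed cells, about 30 apiece, in two independent runs. My deciding number will be puncta over probe volume from full stacks. Each preparation needs to keep its RNA and filaments, and to go almost dark with untagged probes or after 4 hours in 6 mM acrylamide.

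If the solvents win, I'll collect the series again before fitting. I have no correction factor that I could trust across all five times.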